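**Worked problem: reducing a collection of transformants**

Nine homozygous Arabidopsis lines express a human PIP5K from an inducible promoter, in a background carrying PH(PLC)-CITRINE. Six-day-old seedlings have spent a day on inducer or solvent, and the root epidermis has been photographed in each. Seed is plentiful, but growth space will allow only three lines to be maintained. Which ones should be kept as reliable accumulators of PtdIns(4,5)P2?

The photographs cannot settle this. Even a very large PtdIns(4,5)P2 increase can leave PH(PLC)-CITRINE cytosolic in roots, so a productive line may look identical to a silent one.

Assay all nine lines and the parent, induced and mock-treated, using at least three replicates of three seedlings. Give each sample 10 µCi of ³²P-orthophosphate for about 20 hours, then extract the lipids for thin-layer chromatography and phosphorimaging. Express PtdInsP2 and PtdInsP as shares of total labeled phospholipid. For each share, and for PtdInsP2/PtdInsP, calculate:

fold change = induced value / mock value.

Choose three lines whose PtdInsP2 and ratio repeatedly rise beyond the parent's response and whose mock values resemble the parent's. A twofold cutoff is a sensible start, but it is untested, so judge it against your scatter. Then vary dose and duration to find the shortest sufficient induction.

For supporting evidence, cross in a differently colored PH(FAPP1). This PtdIns4P sensor should leave the plasma membrane as substrate is consumed, although that shift does not measure how much product forms.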